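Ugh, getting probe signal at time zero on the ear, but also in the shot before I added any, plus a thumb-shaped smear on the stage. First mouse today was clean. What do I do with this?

Most likely you got probe on a glove, perhaps while dosing the first mouse, and transferred it to the ear and stage. Signal before dosing can't come from that dose, and the thumb shape points to handling. Even quenched probe can glow when concentrated.

Save the images, change gloves, and let the mouse recover somewhere warm. Image the empty stage at the same settings, then the old gloves on a disposable sheet, along with your forceps, nose cone and probe tube. Clean whatever lights up with mild detergent, water, then 70% ethanol if the surface allows. Reimage to confirm it's gone.

If the ear's skin is intact, wipe it gently with saline swabs and image both ear and swab. Signal that transfers confirms surface contamination, though some dye may stay stuck. Avoid scrubbing or alcohol, since irritation could change your readout.

If it won't shift, compare its spectrum or filter pattern with a drop of diluted probe. A mismatch suggests something else you handled, such as chow dust, marker ink or ointment. A match suggests stained skin, but check the other ear and the dosing record to exclude an earlier dose.

For this mouse, look at where the patch sits in the pre-dose shot. If it's well clear of your measurement site, mask it, carry on and note the deviation. If it overlaps, exclude that ear from quantification, because surface probe can spread or activate, making subtraction unreliable. Don't redose today. The first mouse should be fine, provided the smear doesn't reach its measurement regions in later frames.

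For the rest, use a fresh sheet of black paper that images dark, change gloves between handling probe and animals, and inspect each baseline before dosing.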